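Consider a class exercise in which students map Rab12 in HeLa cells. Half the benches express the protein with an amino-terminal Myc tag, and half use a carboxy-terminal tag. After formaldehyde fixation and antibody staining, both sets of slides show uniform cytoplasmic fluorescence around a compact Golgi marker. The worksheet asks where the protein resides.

The answer "only in the cytosol" is premature. Fixation traps surplus soluble Rab12, which obscures the Golgi-bound protein regardless of tag placement. The cytosol must therefore be drained first. Treat rinsed, unfixed cells with digitonin at 40 µg/mL in acetate buffer for 5 minutes on ice, which perforates the cell surface but leaves organelles largely intact. Wash away the released protein, and only afterward fix and stain. The technique does not succeed in every laboratory, so check against a directly fixed slide that the background falls while Golgi shape is preserved.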